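A generous dose of inhibitor does not guarantee silence. Bacterial T7 promoters, for example, go on producing protein under saturating repressor, possibly because polymerase slips in after DNA replication. The more polymerase there is, the greater the escape. Residual activity thus depends on the setting, and has to be measured there.

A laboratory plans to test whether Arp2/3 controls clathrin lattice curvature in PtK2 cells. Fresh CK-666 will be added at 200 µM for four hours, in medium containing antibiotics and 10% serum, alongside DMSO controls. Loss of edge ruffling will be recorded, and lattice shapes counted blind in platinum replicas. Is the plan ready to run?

Nothing here measures the suppressed activity where it matters. CK-666 stands in the repressor's place, and branched actin at lattices is the output that could escape, even when the cell edge is still. Surviving networks would shrink the difference between groups and make curvature look independent of Arp2/3.

The plan needs revision, because such networks remain abundant under CK-666 in 2–10% serum. Whether serum stimulates Arp2/3 or inactivates the drug is unknown. Culture the cells in 0.1% serum for about 18 hours, and stay at 0.1% for the four hours with 200 µM drug. Starve the DMSO controls identically, since low serum itself increases flat lattices. Finally, score each group's micrographs for lattices touching branched actin, and require that most treated lattices lack it before interpreting their shapes.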